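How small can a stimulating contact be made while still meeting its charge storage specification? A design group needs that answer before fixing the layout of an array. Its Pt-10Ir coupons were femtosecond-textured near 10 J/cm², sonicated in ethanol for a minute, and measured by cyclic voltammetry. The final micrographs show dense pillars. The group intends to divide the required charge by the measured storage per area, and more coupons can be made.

Start from q = ∫|I|dt / A, integrated over one cycle, where A is geometric area. A required stored charge Q then needs an area Q/q.

Current comes from all wetted surface. A fresh coupon therefore gives approximately q = T + P, where T comes from attached texture and P from nanoparticles that detach during cycling. Cleaning removes P but also a fraction f of T, so the required area becomes Q/[T(1 − f)]. Cleaning damage thus enlarges the design by 1/(1 − f).

A minute of sonication can break off structures as large as 5–10 µm, so f cannot be assumed negligible. Final micrographs show only survivors, and a plateau with longer sonication cannot exclude early loss. To reduce f, use CO₂ snow, which stabilizes similarly. Applied after lasing, it still removes pieces up to 2–4 µm.

1. Fix new coupons down and point the jet at the laser spot, about 30° to the stage.
2. Try spraying both after each segment and during lasing. The latter alters T by smoothing one pillar flank and cutting fluence by roughly a sixth, yet may perform better here. Measure transmitted energy.
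3. Choose the mildest distance and duration that remove P, measuring lost features at matched sites at 1,000×, 5,000× and 20,000×. Compare separate coupons for simultaneous spraying.
4. Cycle at least three coupons per condition, uncleaned included, 45 times in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl.
5. Require much less surface change than in controls. Compare images directly, since roughness reconstructed from 0° and 15° pairs is unreliable at this depth.
6. Select the stable condition with the best q and Randles capacitance per area, then calculate Q/q.

The penalty varies with fluence and the evidence is sparse, so measure q for your own process. The resulting area does not establish implanted durability.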